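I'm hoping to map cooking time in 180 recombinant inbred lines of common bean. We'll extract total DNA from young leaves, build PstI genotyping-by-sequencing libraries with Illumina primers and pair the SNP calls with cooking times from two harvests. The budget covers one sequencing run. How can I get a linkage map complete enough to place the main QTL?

Protect marker coverage first. Mitochondrial DNA can give such libraries a dominant, dimer-like product near 90 bp, and adapter titration leaves that template behind.

Suspend ground leaf in buffer containing 0.5% Triton X-100, spin at 200 g for 10 minutes and extract the pellet. Amplify the libraries with annealing and extension both at 72°C, using primers long enough for that temperature. Together, these changes suppress the product. Inspect a gel, then recover 200 to 500 bp from the pool as a safeguard. Sequence that fraction, and build your map and QTL scan from its SNPs.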